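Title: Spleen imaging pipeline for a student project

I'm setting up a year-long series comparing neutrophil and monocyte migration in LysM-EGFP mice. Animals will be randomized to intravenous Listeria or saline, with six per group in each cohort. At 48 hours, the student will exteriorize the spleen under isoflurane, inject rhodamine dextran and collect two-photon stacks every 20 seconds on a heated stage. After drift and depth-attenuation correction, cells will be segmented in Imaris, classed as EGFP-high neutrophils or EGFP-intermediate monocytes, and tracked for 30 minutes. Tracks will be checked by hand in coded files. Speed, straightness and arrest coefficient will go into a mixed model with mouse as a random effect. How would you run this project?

The comparison depends on following the same kinds of cell equally well in infected and control spleens. Surgery and isoflurane can alter migration, but both groups receive them, and the heated stage limits cooling. Sampling also looks adequate: a neutrophil moving at roughly 10 to 20 micrometres per minute travels less than its own diameter between stacks, and hand checking should catch many linking errors in crowded areas. Limited penetration favours the subcapsular red pulp, which narrows the conclusions without invalidating them.

Cell identity is less secure. EGFP brightness reflects lysozyme promoter activity, which varies with maturation and activation as well as lineage. By 48 hours, Listeria can mobilize immature neutrophils and recruit and activate inflammatory monocytes. Brightness distributions that separate in saline controls may therefore shift or overlap after infection. Depth correction cannot repair a biological change in expression, and setting thresholds for each mouse still assumes that two separable populations exist.

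The resulting error would fall unevenly on the groups. Because neutrophils generally move faster, dim neutrophils counted as monocytes could make infection appear to accelerate monocytes. Bright, arrested monocytes could likewise make neutrophils appear to slow down. Those tracks would look normal in coded files, and the mixed model would carry the bias through every cohort.

The project should run with one change: identify neutrophils by a marker independent of EGFP brightness. A low intravenous dose of fluorescent anti-Ly6G, spectrally separable from EGFP and rhodamine, is a reasonable choice. It should be established in a short pilot in both groups, using flow cytometry to confirm the identities of labelled and unlabelled EGFP cells, and antibody-free mice to check that the dose neither depletes nor slows neutrophils. The extent of misclassification is uncertain, but it is likely enough to justify settling before a year of imaging.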